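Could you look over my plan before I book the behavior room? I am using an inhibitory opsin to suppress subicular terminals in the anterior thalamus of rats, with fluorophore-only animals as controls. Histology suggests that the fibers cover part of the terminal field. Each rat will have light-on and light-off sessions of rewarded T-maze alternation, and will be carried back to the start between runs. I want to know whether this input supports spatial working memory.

Most people would first try a stationary maze, wiped between runs. Wiping only reduces odor, so partly silenced rats may still alternate by each arm's look and feel. Add a condition that makes all these cues unreliable. Use a symmetrical cross maze blocked into a T, and turn it unpredictably by 90° or 180°, either way, between sample and choice. Always start from room south, block north, and reward the room location opposite the sample. After standard training, give at least four light-off rotation sessions, then test both versions at matched delays.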